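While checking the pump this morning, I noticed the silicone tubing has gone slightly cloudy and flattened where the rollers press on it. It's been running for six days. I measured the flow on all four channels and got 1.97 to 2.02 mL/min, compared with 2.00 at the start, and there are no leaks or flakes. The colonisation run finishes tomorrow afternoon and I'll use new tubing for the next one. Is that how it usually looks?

Yes, that's how silicone tubing usually looks after six days in a peristaltic pump. Repeated squeezing leaves it slightly flattened, and the rollers scuff the surface enough to make it cloudy.

Flow is the best measure of whether that wear matters, and all four of your channels are within 1.5% of the starting value, which is about as close as a timed collection can usually tell you. With no leaks or flakes, I'd leave it running until tomorrow afternoon. There's no need to shift the tubing or adjust the clamps, as either could change a flow that is currently right.

Note today's readings, and take one more set as you finish so you can report the flow range over the whole run. Fresh tubing for the next run is all the maintenance it needs, and a few habits make that changeover easier:

- Use the same bore and wall thickness, so your current pump settings remain a good starting point.
- Run water through it for about an hour before calibrating, because flow shifts most while new tubing beds in.
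- Release the cassettes when the pump is idle between runs, so the rollers don't leave a permanent dent. Clamp any connected column lines first so they can't drain.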